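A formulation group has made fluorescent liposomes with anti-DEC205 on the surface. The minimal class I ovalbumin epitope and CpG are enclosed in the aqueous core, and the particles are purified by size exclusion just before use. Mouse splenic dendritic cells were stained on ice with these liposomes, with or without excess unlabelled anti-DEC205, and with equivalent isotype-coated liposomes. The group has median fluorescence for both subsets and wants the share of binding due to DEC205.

The usual approach reads targeting from receptor blockade and an isotype control, and it can mislead when cargo also binds cells. An exposed minimal epitope or phosphorothioate oligonucleotide can do so even on ice, leaving unblockable signal that calls for competition with each cargo.

To see whether that matters, write the median signal approximately as U = B + R + N + C. Here B is unstained background, R is receptor binding, N is ordinary particle or Fc binding, and C is binding through cargo.

C requires contact between cargo and cell. These liposomes hold both cargoes inside, and free material has been removed, so C drops out and U = B + R + N.

Saturating unlabelled antibody removes R, giving a blocked signal K = B + N. Subtraction gives R = U − K, so the receptor-dependent share is (U − K)/(U − B).

Calculate this for each subset, and check that the isotype liposomes lie near K. The standard analysis is appropriate here, with no need for cargo competitors or a redesigned antigen.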